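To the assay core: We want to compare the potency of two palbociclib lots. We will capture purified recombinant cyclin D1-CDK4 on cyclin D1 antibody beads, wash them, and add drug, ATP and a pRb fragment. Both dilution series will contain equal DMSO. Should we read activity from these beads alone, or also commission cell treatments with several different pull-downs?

Reply: Solvent effects can't favour either lot, since DMSO is matched. Judging a reversible inhibitor on washed beads can mislead, though, if the drug is rinsed away or has changed which complexes are collected. Cyclin D1 precipitates from palbociclib-treated cells stay active while p21 precipitates lose activity, apparently because the active kinase is left free of p21.

That requires treatment before the washes and a mixture of complexes that can shift. Your kinase is purified, has no p21, and meets the drug in the reaction itself. Use the beads alone. Divide one batch evenly, run both dilution series at the same ATP concentration within the linear range, and compare the concentrations that halve activity.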